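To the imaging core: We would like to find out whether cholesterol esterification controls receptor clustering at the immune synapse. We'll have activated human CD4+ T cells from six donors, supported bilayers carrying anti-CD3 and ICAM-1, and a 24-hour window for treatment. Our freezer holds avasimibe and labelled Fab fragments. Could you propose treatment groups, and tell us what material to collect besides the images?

Thanks for the outline. Your question concerns an enzyme, but the images will show the response to a compound. Whenever a compound alters two ingredients of the structure being watched, the picture combines both changes, and confirming the intended one doesn't reveal which mattered.

Here the structure is the plasma membrane. Besides inhibiting the esterifying enzyme SOAT, a day of non-toxic avasimibe suppresses glucosylceramide synthase (GCS) in these cells, so ceramide rises and hexosylceramide falls. We don't know whether that changes clustering, but if it does, you would give cholesterol credit for a sphingolipid effect.

We propose four groups per donor: vehicle, avasimibe, pactimibe, which inhibits SOAT while sparing GCS, and the selective GCS inhibitor eliglustat. Titrate the two SOAT inhibitors to similar ester depletion without toxicity. Please don't substitute the older GCS inhibitor D-PDMP for eliglustat, as its own side effects would make a match ambiguous.

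From each group, reserve cells for cholesteryl esters, free cholesterol, and plasma membrane ceramide and hexosylceramide. If clustering changes with eliglustat as it does with avasimibe, while pactimibe fails to copy it, we would favour GCS. If both comparators copy it, both pathways may contribute. We would favour esterification when only pactimibe reproduces the change, with sphingolipids undisturbed.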